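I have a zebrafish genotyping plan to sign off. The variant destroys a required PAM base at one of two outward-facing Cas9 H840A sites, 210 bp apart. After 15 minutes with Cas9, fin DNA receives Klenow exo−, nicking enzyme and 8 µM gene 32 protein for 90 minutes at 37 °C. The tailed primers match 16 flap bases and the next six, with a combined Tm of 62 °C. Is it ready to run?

That 62 °C adds together two stretches, one inside a protein's footprint and one outside. When a template is made by copying toward a tightly bound protein, the part inside may never get made. Only the outside stretch can then contribute to priming.

On the allele with an intact PAM, both Cas9 molecules bind, and each apparently stops the Klenow coming from the other site. The new strands would offer the returning primers just six bases, too few at 37 °C, especially with gene 32 protein present. So the allele that ought to amplify would stay nearly silent, and wild-type fish could be scored as homozygous variants.

I'm sending the primers back. The part of each that lies between the Cas9 sites must exceed a predicted Tm of 50 °C with no help from the rest. That working threshold means growing the six bases to roughly 15–25. Strengthening the flap segment wouldn't help, so it stays, as does the guide placement. We'll try the new pair at 50 nM each on known wild-type and homozygous variant DNA, plus a no-Cas9 tube, and only the complete wild-type reaction should be positive.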